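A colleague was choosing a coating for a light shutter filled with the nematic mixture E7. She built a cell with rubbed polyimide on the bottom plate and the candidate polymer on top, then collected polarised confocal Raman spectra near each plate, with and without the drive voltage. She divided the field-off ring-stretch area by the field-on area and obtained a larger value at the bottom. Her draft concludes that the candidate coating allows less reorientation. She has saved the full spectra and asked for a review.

The conclusion does not yet follow. Switching changes the refractive index, which moves and distorts the focus even with the stage stationary. The resulting signal change depends on depth and voltage, so it survives division. It could produce most of her gap, however plausible the coating explanation sounds.

The essential repair is to normalise every spectrum to a polarisation-insensitive band of E7 itself. She should proceed as follows.

1. Find that band. The 625 cm⁻¹ reference used for 5CB suggests where to look, but she must verify it in E7. Rotate the laser polarisation on a uniformly aligned, untwisted cell. The reference should remain constant while the ring stretch oscillates. An orientation-dependent reference invalidates the correction.

2. Measure through a thin coverslip with a small pinhole, around 25 µm depending on the instrument. Thick glass can blur the entire cell into one measurement.

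3. Locate the interface with a polarisation-insensitive marker. In a test cell, roughly 1 mM [Fe(bipy)₃](BArF)₂ in a 0.5 µm PMMA alignment layer gives a 1486 cm⁻¹ band under 532 nm excitation. Its depth maximum marks the interface, and an intensity change on switching reveals a focus change. Do not normalise to it, since it does not share the liquid crystal's sampled volume.

4. With polarisation along the rubbing direction, measure the ring stretch S and reference N in both states at each depth. Calculate R = (S_off/N_off)/(S_on/N_on). Her original ratio equals R times the optical factor N_off/N_on.

5. Compare R between depths, propagating the reference's noise. Only a surviving gap supports different reorientation. Judge initial ordering separately from field-off S/N, and confirm that field-on spectra at 0° and 90° coincide.

Evidence for this correction comes from one material and cell design, so she should measure her own optical factor. Even matching R values cannot exclude an anchored layer thinner than her depth resolution.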